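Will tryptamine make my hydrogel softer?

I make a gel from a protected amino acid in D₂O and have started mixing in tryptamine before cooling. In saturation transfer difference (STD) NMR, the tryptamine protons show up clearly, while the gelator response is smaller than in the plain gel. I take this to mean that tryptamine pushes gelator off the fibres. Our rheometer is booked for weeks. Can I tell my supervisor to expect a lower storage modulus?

Gel fibres have no fixed number of binding sites, so one molecule's gain need not be another's loss. Tryptamine could be building into the network even while it visibly exchanges. Gelator STD falls when the free pool grows, but it can also fall when tighter binding slows release. Your spectra therefore fit a softer, unchanged or stiffer gel. Find out where each compound is first.

Make gels with and without tryptamine at identical gelator concentration. Once intensities plateau, integrate fully relaxed proton spectra against a coaxial standard. Rigid material is invisible, so solid fraction = 1 − visible concentration/total concentration.

Next, run carbon-13 cross-polarisation magic angle spinning (CP/MAS) on wet gel, since drying precipitates solutes. Broad tryptamine peaks suggest disordered incorporation. Sharp peaks matching the pure additive, plus extra powder diffraction reflections, mean separate crystals.

Then repeat STD over 0.25–6 seconds, saturating only the network, say at 0 ppm with a 40 ppm reference. Calculate STD = (I₀ − Isat)/I₀, fit STD(t) = STDmax[1 − exp(−kt)], and compare STDmax × k to limit relaxation and rebinding bias.

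Tryptamine STD with broad CP/MAS peaks supports co-assembly, and stiffening is plausible if more gelator is also solid. Weak STD without those peaks suggests surface contact and perhaps no mechanical change. With neither, it probably stays dissolved, and a rise in dissolved gelator predicts softening. In that case, follow gelation kinetics for hindered nucleation or growth.

As a check, measure proton T₁ while warming. An incorporated, exchanging additive tracks the gelator, with similar values across its protons that diverge on melting. Strong negative nuclear Overhauser effects between the two also support association.

Keep your rheometer booking. The evidence for this scheme is narrow, STD misses very slow exchangers, and differences near 10% in STD or modulus may be noise.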